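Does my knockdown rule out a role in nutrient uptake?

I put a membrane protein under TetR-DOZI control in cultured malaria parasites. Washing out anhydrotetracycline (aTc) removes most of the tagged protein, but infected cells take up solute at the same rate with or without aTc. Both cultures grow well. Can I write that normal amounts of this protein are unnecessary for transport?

That sentence could dismiss a protein that supports much of the transport. Your +aTc culture may already be impaired by incomplete translation, the tag or drug selection, and a defect shared by both cultures cancels when you compare them. Rich medium can keep such parasites growing well.

Repeat the assay with the unmodified parent, testing both lines with and without aTc at matched stages. If you selected with blasticidin S, first allow about four weeks without it, because it can suppress permeability. Measure initial uptake per cell, P, and calculate these ratios in order:

B = P(engineered, +aTc)/P(parent, +aTc)

W = P(engineered, −aTc)/P(engineered, +aTc)

Provided aTc leaves the parent unaffected, B × W is the fraction of normal transport remaining. Give confidence intervals for all three.

If B is low, write that the line is impaired and further depletion had no detectable effect. If B is near one, your comparison stands, although the protein could be redundant, uninvolved or sufficient in small amounts. A knockout, inducible if necessary, tests whether the leftover protein matters.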